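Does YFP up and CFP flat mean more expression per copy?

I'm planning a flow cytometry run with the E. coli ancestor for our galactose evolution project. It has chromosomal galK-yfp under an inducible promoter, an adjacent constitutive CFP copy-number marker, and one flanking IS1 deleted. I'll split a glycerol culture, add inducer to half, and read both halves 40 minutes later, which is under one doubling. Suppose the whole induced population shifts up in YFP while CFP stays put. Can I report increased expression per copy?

You can, and the ordinary ratio is the right analysis.

The time to distrust a flat CFP signal is after generations of selection for higher galK expression. In E. coli evolved that way, some clones carry extra galK copies with no increase in the neighboring marker, even when a flanking IS1 is gone. Those clones begin as rare cells and become common by outgrowing the rest.

Your comparison takes less than one doubling and uses two halves of the same culture. No rare variant can take over in that time, whatever mechanism produces it, and any variants already present are shared between the halves. A shift of the whole distribution is the existing cells responding to inducer.

Apply the same scatter gate to both samples, subtract autofluorescence, and calculate YFP divided by CFP for each cell. Divide the induced sample's median ratio by the uninduced sample's median ratio, and report that as the fold increase in reporter expression per copy at 40 minutes.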